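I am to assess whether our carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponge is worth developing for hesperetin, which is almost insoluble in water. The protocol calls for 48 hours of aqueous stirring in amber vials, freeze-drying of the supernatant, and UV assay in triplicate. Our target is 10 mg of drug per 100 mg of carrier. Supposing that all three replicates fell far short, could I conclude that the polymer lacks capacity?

I would be judging a container's size while offering it very little to hold. Uptake into an insoluble network probably depends on the concentration actually dissolved around it, so a low value can describe the solvent more than the solid. Replication would only repeat that limit.

Water would leave most of the hesperetin as crystals, and sampling the supernatant would omit loaded particles that sediment. Both could make me abandon a good polymer. I could say only that this procedure misses the target.

Capacity deserves a test in ethanol, where soaking and filtering can deliver roughly ten times as much despite weaker cavity binding. That isn't guaranteed for hesperetin. Provided the polymer remains a manageable solid, I'll give it 48 hours in the dark at 5 mg/mL, with drug fully dissolved in absolute ethanol at up to 10 mg/mL. I'll filter, dry for three days at 25 °C, and assay an extract. Filtered solids from water and 50% ethanol will provide fair comparisons. My verdict will rest on the best of the three, once microscopy and release testing have checked for surface drug.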